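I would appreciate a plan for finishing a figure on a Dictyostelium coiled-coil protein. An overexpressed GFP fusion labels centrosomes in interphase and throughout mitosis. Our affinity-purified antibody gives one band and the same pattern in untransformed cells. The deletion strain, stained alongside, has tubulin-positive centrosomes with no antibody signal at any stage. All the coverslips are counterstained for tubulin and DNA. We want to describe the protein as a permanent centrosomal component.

Your staining can support that description, so go ahead and quantify it.

Matching fusion and antibody patterns are misleading when overexpression prolongs a protein's stay and the antibody happens to recognize another, permanent component. A single band cannot exclude that possibility, and timing then requires movies of an endogenously tagged line. Your deletion strain, however, retains centrosomes and loses the staining at every stage. The signal in untransformed cells therefore depends on your protein, at its native level. You do not need a knock-in for this claim.

1. Image the parent and deletion coverslips with identical illumination and exposure. Collect stacks through whole cells so that no centrosome is missed, and avoid saturation.
2. Select and stage cells using only tubulin and DNA. Include interphase, prophase, metaphase, anaphase, telophase and cytokinesis. Mitotic cells are uncommon, so search for them deliberately.
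3. Locate each centrosome or spindle pole in the tubulin channel. Measure antibody intensity in a region of fixed size and subtract nearby cytoplasmic background.
4. Measure deletion cells in the same way, and use their values to set a detection threshold for each stage.
5. Repeat with independent cultures. For each stage, report the fraction of positive cells, mean intensity, standard deviation and cell number.
6. Show parent and deletion images with the same display settings. Include the GFP fusion as a supporting observation, and rest the conclusion on the genetically validated staining.

If the measurements bear out what you see, write that the protein is present at the centrosome throughout the cell cycle, which is quite reasonable for a structural protein. Fixed images do not show whether individual molecules exchange with the cytoplasm, so keep the claim to presence at every stage.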